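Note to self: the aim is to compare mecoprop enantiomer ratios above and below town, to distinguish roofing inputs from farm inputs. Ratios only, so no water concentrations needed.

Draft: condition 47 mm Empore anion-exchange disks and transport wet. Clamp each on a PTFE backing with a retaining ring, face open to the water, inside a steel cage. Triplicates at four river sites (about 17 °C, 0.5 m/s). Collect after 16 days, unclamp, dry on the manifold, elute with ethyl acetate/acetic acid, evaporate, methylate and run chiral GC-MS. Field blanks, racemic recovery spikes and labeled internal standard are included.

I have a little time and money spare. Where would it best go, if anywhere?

A mecoprop molecule reaches the disk as an anion and binds to an achiral exchanger. Flow, temperature and competing ions alter how much is captured, but affect both enantiomers equally, so uptake calibration would add nothing to a ratio. Elution, evaporation and methylation losses are likewise achiral, and the racemic spikes will reveal bias in the chromatography. Blanks and triplicates already cover contamination and scatter.

A molecule captured on the first day, however, waits another fifteen on a surface open to river water at 17 °C. The cage stops debris but admits silt and bacteria, and within days a biofilm can grow directly on the sorbent. This is the one stage before the GC column where the molecule meets something chiral. Microbes can degrade one mecoprop enantiomer faster than the other, and can interconvert them. Binding may offer some protection, but ion exchange is reversible, so that protection cannot be assumed.

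The source assignment depends on farm mecoprop being essentially the R form and roofing leachate being roughly racemic. Selective loss on the disk could thus imitate or erase a change in source. It need not cancel between sites, since nutrients and microbial communities may differ below town. Triplicates could agree while sharing the same bias, and neither the blanks nor standards added in the laboratory experience the sixteen days in the river.

A fine membrane would keep colonization largely off the sorbent, while also limiting scouring and the silt that clogs disks on the manifold. It would slow uptake, which costs some signal but does not distort the ratio.

Spend the spare resources on a prewetted 0.2 µm polyethersulfone membrane under each retaining ring. Verify the protection with one extra covered disk per site, preloaded with racemic mecoprop carrying a different isotope label from the internal standard. If it returns racemic, accept that site's ratios. If it shifts beyond analytical scatter, base that site's result on promptly extracted water samples instead.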